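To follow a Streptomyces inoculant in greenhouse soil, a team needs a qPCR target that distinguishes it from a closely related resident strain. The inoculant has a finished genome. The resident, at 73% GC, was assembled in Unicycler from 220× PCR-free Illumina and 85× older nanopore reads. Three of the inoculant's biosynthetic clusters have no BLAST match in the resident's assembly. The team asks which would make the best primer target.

The resident's 73% GC genome was built from short reads first, and primer specificity depends on its completeness. Illumina sampling can fall sharply at extreme GC despite high mean depth. Poorly sampled regions break the graph, and long reads used mainly to resolve it may not restore them. An apparently unique cluster could therefore amplify from both strains.

It follows that the long reads must be assembled alone. Use Canu, subsample to check that size has plateaued, and polish with Pilon. Calculate (long-read length − hybrid length) / hybrid length, excluding contaminants and duplicated ends. The excess can pass a tenth. Align the assemblies, and search both for each candidate as DNA.

Since any assembler can omit sequence, also map the resident's raw long reads to the inoculant. Choose a cluster missing from both assemblies and without specific read coverage, preferably with reads joining its flanks.

Laboratories report mixed outcomes, including nearly complete hybrids at 30–68% GC, so let these checks decide, then test the primers on resident DNA.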